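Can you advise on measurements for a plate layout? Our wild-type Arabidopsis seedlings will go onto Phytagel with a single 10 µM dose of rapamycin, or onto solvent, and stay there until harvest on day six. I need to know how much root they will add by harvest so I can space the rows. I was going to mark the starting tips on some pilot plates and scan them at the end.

The root you see at harvest is built up over slow and fast days alike. With this treatment, inhibition lasts only a day or two, which makes final lengths misleading for someone judging early drug sensitivity. Your row spacing depends on the accumulated growth itself, and the last scan gives you exactly that.

Measure from each starting mark to the final tip, expecting treated roots to need nearly as much room as controls. Keep your plan, and space the rows for the longest roots plus a margin.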